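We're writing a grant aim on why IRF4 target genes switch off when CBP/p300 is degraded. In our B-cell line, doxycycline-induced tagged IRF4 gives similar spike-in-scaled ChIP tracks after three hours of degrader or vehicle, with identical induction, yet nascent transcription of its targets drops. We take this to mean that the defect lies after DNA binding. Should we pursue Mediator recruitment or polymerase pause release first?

First establish that binding really survives. Degrading CBP/p300 may have raised your inducible IRF4, even while its targets fell, and a larger pool binding more weakly can yield similar tracks despite spike-in scaling. This possibility rests on thin evidence, so test it with a quantitative nuclear immunoblot at your three-hour endpoint. Should IRF4 differ, find a doxycycline dose for each arm that gives equal protein, then redo ChIP, confirming that equality and degradation in the harvested cells. Build the aim solely around later steps only if occupancy persists at equal abundance.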